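A peak at 4.8 Å is what people look for when they test peptides for β-sheets by X-ray scattering. Some fibrils show one near 6 Å instead, possibly through different packing, and get misclassified unless infrared spectroscopy reveals their sheets.

Sugar analysts detect terminal galactose by seeing whether an enzyme clips it off. The bovine testis enzyme can fail when that galactose sits on another, as in zebrafish eggs, so its negatives can mislead even when ordinary standards digest perfectly.

In each case, a test proved on the usual form overlooks an unusual one.

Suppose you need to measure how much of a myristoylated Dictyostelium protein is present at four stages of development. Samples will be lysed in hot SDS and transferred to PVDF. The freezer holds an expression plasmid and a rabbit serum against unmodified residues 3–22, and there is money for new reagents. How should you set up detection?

The available probe was made against something chemically different from the cellular target, and may share the selectivity of those tests. Bare peptide is the usual form here, and acylated protein the variant. You could underestimate every stage, or chart only the unmodified minority.

Myristoylated protein can be nearly invisible to such a serum on denaturing blots, even with Gly2 outside the immunogen. How widely this extends beyond one antiserum is unknown, so obtain both an independent readout and standards of each form.

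1. Express the protein with and without N-myristoyltransferase.
2. Confirm complete modification by a 210 Da shift in intact mass.
3. Probe dilutions of both with the serum and a C-terminal antibody.
4. Compare serum-to-reference ratios within the linear range.
5. If they agree, use either antibody. Otherwise, measure totals with the C-terminal one.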